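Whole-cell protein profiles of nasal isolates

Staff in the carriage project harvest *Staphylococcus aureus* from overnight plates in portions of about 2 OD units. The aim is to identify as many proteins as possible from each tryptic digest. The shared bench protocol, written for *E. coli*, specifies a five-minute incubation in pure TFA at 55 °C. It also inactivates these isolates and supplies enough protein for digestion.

1. Replace the acid step with bead-beating in SDS or urea, because TFA can reduce this organism's peptide identifications by roughly two thirds. Run three 45-second cycles with 0.1 mm silica at 6.5 m/s, allowing 90-second rests.
2. Judge lysis by identified peptides, since killing and protein yield can appear satisfactory despite poor coverage. Check inactivation separately.
3. Allow TFA only if it matches beating in triplicates from one culture, as strain differences remain uncertain. Keep peptide loads and acquisition equal, and disable match-between-runs, which masks missing identifications.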